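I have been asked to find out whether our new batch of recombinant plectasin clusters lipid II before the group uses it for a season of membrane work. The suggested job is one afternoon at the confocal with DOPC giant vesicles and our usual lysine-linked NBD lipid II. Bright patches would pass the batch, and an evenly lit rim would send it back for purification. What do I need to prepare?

I need a different probe, because this test would fail a good batch. Plectasin gives no visible clusters when NBD is on the stem lysine. It is tempting to trust that site, since the side chain remains mobile in the complex and binding does not require it, but an even rim would tell me nothing about our preparation.

Clusters are visible with NBD at the far end of the isoprenyl tail. That means a custom synthesis, so I must warn the group about the delay. Once it arrives, I will make the vesicles with 0.4 mol% probe and image them with 1 µM plectasin next to an untreated sample.

I also want evidence about the peptide itself, free of any quirks of a modified lipid. I can get that from atomic force microscopy with 1% unlabelled lipid II, using bilayers without lipid II as the control. Today I will request the tail probe and the instrument time, and I will judge the batch on those results.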